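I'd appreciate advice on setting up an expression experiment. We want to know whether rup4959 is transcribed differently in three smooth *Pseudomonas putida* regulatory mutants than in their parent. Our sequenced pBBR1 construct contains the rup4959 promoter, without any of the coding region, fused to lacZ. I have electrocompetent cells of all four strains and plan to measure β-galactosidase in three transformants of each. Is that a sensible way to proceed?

Electroporate the reporter as you planned. The case that warrants a different route is a pBBR1 plasmid encoding the Rup4959 cyclase itself. There is limited evidence that electroporation rearranges such plasmids, and lost cyclase activity could make a mutant appear unable to wrinkle. That work calls for triparental mating and extensive colony scoring. Your construct contains only the promoter, so it makes no cyclase and can be handled as an ordinary reporter.

Transform each strain with the fusion and, separately, with the promoterless vector. Allow recovery in LB at 30°C, plate on the vector's antibiotic, and purify three independent colonies from each transformation.

Grow all cultures in the same medium and harvest them at a matched growth stage, because growth phase can change promoter activity enough to obscure a regulatory effect. Measure β-galactosidase, normalize for cell density, and subtract each strain's promoterless background. Repeat on separate days, then compare each mutant with the parent. A reproducible difference can be read in the usual way, as altered activity of that promoter.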